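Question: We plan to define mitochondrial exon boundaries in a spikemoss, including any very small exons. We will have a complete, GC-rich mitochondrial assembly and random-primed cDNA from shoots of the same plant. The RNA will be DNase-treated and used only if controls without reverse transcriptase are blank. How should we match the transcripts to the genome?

Best answer: DNA carryover is the familiar hazard, but your controls cover it.

Notice instead that you are identifying a processed molecule by its likeness to the unprocessed one. Recognition tuned to one version can fail on another. One antibody against a modified DNA base, for unknown reasons, binds well or hardly at all depending on the opposite strand.

Spikemoss mitochondria edit many Cs to Us, so I suspect that an ordinary aligner could drop exon ends and suggest spurious tiny exons. This happens in diplonemid mitochondria, where clustered A-to-I and C-to-U edits make the ends of gene pieces look like missing mini-modules.

Before adding an exon, extend both neighbours into their genomic flanks, without gaps, for somewhat more than the unmatched length. Diplonemids require allowing both substitutions, but in your plant start with genomic C opposite cDNA T. Exclude variants using DNA reads, and enlarge the existing exon wherever a convincing extension fits.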